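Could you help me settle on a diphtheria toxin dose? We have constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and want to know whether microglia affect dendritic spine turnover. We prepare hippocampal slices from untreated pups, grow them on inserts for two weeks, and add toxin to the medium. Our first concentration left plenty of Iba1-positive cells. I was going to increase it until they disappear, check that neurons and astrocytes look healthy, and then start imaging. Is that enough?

Yes, an ordinary upward titration suits this experiment. That approach becomes misleading when these mice receive toxin systemically. Their lung interstitial macrophages express both driver genes and are lost at roughly a tenth of the dose that reduces microglia, so a whole-animal phenotype could originate outside the brain. Your toxin first meets the tissue in a dish, where no peripheral organ can contribute.

1. Distribute slices from each pup across vehicle and several concentrations, rising in roughly threefold steps from your first attempt.
2. Treat slices from receptor-negative littermates in parallel to reveal nonspecific toxicity.
3. Count Iba1-positive cells per unit volume through the full slice depth, for example after one, three and seven days.
4. Assess neuronal survival and astrocyte reactivity in matching slices, since dying microglia can disturb their neighbors.
5. Take the lowest concentration that gives the loss you need in otherwise healthy tissue, and confirm that the loss lasts through your imaging period.

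Then go ahead with the spine measurements, treating each pup as one biological replicate.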